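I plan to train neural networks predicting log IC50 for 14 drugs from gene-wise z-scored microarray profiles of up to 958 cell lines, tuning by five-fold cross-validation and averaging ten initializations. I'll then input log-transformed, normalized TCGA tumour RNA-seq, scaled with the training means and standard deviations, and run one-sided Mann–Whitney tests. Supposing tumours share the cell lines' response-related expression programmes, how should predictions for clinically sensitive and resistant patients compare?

Sensitive patients ought to receive lower predicted log IC50 values, but this pipeline could well weaken or erase that separation, even if the biology is shared. A nonsignificant test would not show that the models fail to transfer.

The difficulty is applying microarray means and standard deviations to RNA-seq. Reusing training statistics is right when both datasets share a measurement scale. Here, array values carry probe-specific offsets, a background floor and a compressed range, while log RNA-seq has different zero points and spreads. A gene with an array mean of 7 and standard deviation of 0.5, but a typical RNA-seq value of 3, enters the network at −8. Stromal and immune content adds further shifts.

A constant offset would leave a linear model's rankings, and hence the Mann–Whitney test, unchanged. In a neural network, however, large offsets saturate or switch off hidden units, and mismatched spreads reweight the genes. Both can reorder patients. Cross-validation on cell lines will not reveal this, and averaging ten initializations will not remove a distortion they all share. How much signal survives for each drug can only be determined by testing.

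Standardize each gene within the tumour cohort, or harmonize the datasets with a method such as ComBat, without using response labels. Check that the input distributions overlap, then test for lower predictions in sensitive patients, accounting for cancer type and the 14 comparisons.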